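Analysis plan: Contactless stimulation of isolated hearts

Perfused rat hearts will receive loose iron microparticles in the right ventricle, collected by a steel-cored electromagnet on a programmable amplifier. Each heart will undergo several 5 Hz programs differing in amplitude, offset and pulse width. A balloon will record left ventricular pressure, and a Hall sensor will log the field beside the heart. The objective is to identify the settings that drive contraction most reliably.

The primary predictor will be whether the field is fully off for most of each cycle. Ranking programs by peak force or peak-to-baseline ratio would mislead, because a modest offset or short pause nearly abolishes capture. Particles apparently need to loosen before they can deliver another impact.

1. We will classify programs from the Hall record, since steel can remain magnetized at zero current. The classes will be prolonged zero field, brief zero field and persistent field.
2. The reference program will follow steady collection and use square pulses at twice the collection current, lasting 40 ms with 160 ms off. If its field persists, we will fit a low-coercivity core.
3. The outcome will be synchronized balloon pressure beats. Amplitudes will be compared only within a class, accounting for heart and run order because particles wash out.
4. Any program that never captures will be followed by the reference without reloading. Recovery will identify a waveform failure.

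Selection will rest on capture, even at the expense of retention. Evidence on very small offsets and intermediate pauses is lacking, so those programs will be reported separately.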